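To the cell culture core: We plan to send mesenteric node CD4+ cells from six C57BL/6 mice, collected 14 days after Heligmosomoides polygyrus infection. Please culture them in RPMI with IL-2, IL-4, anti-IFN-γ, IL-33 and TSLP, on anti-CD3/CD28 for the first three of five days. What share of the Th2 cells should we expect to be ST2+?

Your recipe includes a priming step, but these cells will have been primed in the mouse. A signal that starts differentiation need not help at a later stage, and cannot be assumed harmless. Here that signal is anti-CD3/CD28, which, for unknown reasons, lowers both the frequency and number of ST2+ cells even with IL-33 present. Expect a small share, which could make your donors look poorly responsive.

We suggest uncoated wells, with total CD4+ cells at 0.5 million/mL in 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 for five days. Drop anti-CD3/CD28, along with IL-4 and anti-IFN-γ, which are unnecessary. TSLP improves yield only alongside IL-25, so use both at 25 ng/mL or neither. With just IL-2 and IL-33, expect roughly 50–60% of IL-4-expressing cells to be ST2+.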